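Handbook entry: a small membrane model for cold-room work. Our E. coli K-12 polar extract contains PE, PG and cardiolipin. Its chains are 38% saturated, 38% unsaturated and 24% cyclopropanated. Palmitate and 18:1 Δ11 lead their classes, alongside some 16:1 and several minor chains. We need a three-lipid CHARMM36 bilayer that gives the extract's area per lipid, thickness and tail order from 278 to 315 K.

Only 38% of these chains are saturated, whereas putting palmitoyl at every sn-1 position forces 50% and risks partial gelling in the cold.

1. Match chain classes and headgroups together, counting minor chains. Each class fraction is Σxᵢnᵢ/ΣxᵢNᵢ, with x the mole fraction, n the chains in that class and N the total chains, four for cardiolipin. Allow a lipid with no saturated chain.
2. Use oleoyl (18:1 Δ9) for unsaturated chains and cy17:0 cis-9,10 for cyclopropanated ones. Losing minor chains tightens packing even at correct saturation, and mid-chain kinks offset this better than native Δ11.
3. Start with 72% POPE, 23% PG bearing two cy17:0 chains, and 5% cardiolipin bearing one cy17:0, one oleoyl and two palmitoyl chains, because this gives 39% saturation.
4. Compare area, thickness and trans dihedral fraction with a full-composition simulation across temperatures, since results differ between labs. Run microsecond replicates at 278 K. Curves bending at the cold end signal ordering.

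The compensation is only structural, so retain the full composition for permeability, compressibility or lipid sorting.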